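A hasty observer would say that a plaque core left dark by an amyloid dye contains no amyloid. Yet oligothiophene dyes that label plaques in one inherited prion disease can miss real cores in another, possibly because the filaments fold differently. Thioflavin S reveals them. With a selective probe, a change of form can pass for disappearance.

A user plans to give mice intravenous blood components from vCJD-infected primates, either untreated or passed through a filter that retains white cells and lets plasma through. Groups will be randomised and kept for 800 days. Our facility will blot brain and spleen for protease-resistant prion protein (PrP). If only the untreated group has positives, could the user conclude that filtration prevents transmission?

The treatment may alter what form the outcome takes, while the readout recognises just one. Whatever shifts into another form is then counted as removed. Our blot is the selective dye, and a negative mouse may be a dark core. Atypical disease is known to be relatively commoner after plasma than after the white cell fraction, so the misses could fall mainly in the filtered group and exaggerate protection.

That result would show only that no classical disease was detected. Mice exposed this way can carry abnormal PrP solely in the spinal cord, even as healthy old survivors, and sick ones can have transmissible disease with none detectable. A second stain alone therefore won't suffice here. Submit fixed brain and cervical, thoracic and lumbar cord from every mouse, with records of limb and tail weakness. We will immunostain them and grade lesions blind against age-matched controls given uninfected blood. Write "no infection detected" only where signs, lesions and abnormal PrP are all absent, and mark otherwise negative mice without cord histology as indeterminate.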